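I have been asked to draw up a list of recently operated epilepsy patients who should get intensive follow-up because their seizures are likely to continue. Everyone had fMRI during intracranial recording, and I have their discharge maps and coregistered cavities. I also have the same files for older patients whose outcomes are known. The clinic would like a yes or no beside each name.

The list depends on what I count as a warning sign. If I flag everyone whose top peak remains, perhaps a third or more of my flags could be false alarms. People often do well when a lesser cluster came out. It may have been the true focus, muffled by the signal loss that extends about 1.75 cm from contacts at 3 T. So I need a third answer, "indeterminate".

First I'll threshold each discharge type's positive responses at z > 3.1, cluster P < 0.01. Calling the two leading cluster peaks z1 and z2, I need at least medium confidence, 0.0813·z1 + 0.6135·(z1 − z2) > 1. High confidence is 0.025·z1 + 0.080·(z1 − z2) > 0.302. Around half should survive.

Next I'll sort them. If no significant cluster was resected, the map is fully discordant, and I flag it. If the peak was resected, it is fully concordant, though only about half of those can be expected to do well. If the peak is outside but within 2 cm and its cluster overlaps the cavity, it is partially concordant. If the main cluster is intact but another was resected, it is partially discordant. Those last two, probably four maps in ten, stay indeterminate even with a faraway peak. I mustn't let the clinic read that as reassurance.

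Before sending names, I'll see whether labels hold at other thresholds and whether removed secondary clusters sit near electrodes. I'll also go through each person's other confident maps for an unresected second focus.

The rule has little evidence behind it, and experience varies across labs, so I'll try it on our older patients with at least a year's follow-up. That means Fisher's exact test on fully concordant versus fully discordant, against Engel I–II versus III–IV. The partial groups get their own rows, pooled only as a sensitivity check.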